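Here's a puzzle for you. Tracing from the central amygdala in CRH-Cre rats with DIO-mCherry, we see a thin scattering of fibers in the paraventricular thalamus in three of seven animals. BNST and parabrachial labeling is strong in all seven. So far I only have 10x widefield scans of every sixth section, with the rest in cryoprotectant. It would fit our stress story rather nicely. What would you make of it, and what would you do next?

I'd treat it as unconfirmed. My first suspicion is spread to neighboring CRH neurons in those three rats, though sparse sampling at 10x could easily miss a real, weak projection in the others. DIO vectors can also leak without Cre, labeling a few non-CRH axons. Strong BNST and parabrachial labeling fits all three explanations.

First compare injection sites and needle tracks, blind to thalamic labeling. Spill unique to the positives suggests another source, while more labeled central amygdala cells suggests a detection threshold.

Then stain another series from all seven for mCherry and CRH and take 40x to 63x confocal stacks throughout the paraventricular thalamus. Branching, beaded axons suggest terminals, while smooth ones may be passing through. Look for CRH within the same fibers through successive planes. Axonal CRH can stain weakly, so negatives remain unconfirmed. Check this field in injected Cre-negative rats too.

If it holds, confirm with a small thalamic CTB injection plus Crh RNAscope in the amygdala before building the stress story on it.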